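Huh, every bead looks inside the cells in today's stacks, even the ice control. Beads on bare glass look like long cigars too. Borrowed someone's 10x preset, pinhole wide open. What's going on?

It's almost certainly the preset. A 10x objective has a low numerical aperture, and with the pinhole wide open you get almost no optical sectioning. Each bead smears over tens of microns in z, more than a cell's thickness, so beads on top appear inside. The cigars on bare glass confirm it's optical.

For the next stacks:

1. Switch to a 60x or 63x objective with an NA of at least 1.2, using oil for mounted samples or water for cells in medium, through a #1.5 coverslip.
2. Close the pinhole to 1 Airy unit and take z steps of about 0.3 µm.
3. Set laser and gain so the beads don't saturate, which makes them look bigger.
4. Check beads on glass first. Some elongation is normal, but long, lopsided tails suggest an immersion mismatch or a misadjusted correction collar.
5. Image the ice control, where nearly all beads should now sit on the surface. A membrane stain makes this easier to judge.

Don't score uptake from today's stacks, as deconvolution won't rescue them, but fixed samples can simply be reimaged. If beads remain ambiguous in thin parts of the cell, stain the outside ones in a second colour without permeabilizing, using an antibody against their coating. That readout doesn't depend on z resolution.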